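An electrophysiologist naturally assumes that a smaller response to a second sucrose pulse means that a neuron has not replenished its vesicles. But sucrose can also raise the resistance between pipette and cell, which by circuit theory shrinks the recorded current and understates recovery.

A fly geneticist may likewise trust two agreeing readouts of the growth regulator Yorkie. Overactive TOR signalling lowers both without detectably reducing Yorkie's activity, possibly because both oppose cell death and are suppressed together. Each intervention changes something between the process and its record.

**Worked case**

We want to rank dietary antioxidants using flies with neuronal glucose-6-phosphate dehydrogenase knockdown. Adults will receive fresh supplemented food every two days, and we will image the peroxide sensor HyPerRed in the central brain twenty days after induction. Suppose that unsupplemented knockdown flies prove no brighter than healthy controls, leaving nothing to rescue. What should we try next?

The readout must survive weeks of the insult that it reports, and an impaired readout understates its target. Knockdown may compromise HyPerRed as sucrose compromises the recording. A protective diet that preserved fluorescence could then appear to raise peroxide. As with Yorkie, a second readout might fall too. Unlike resistance error, however, a vanished signal allows no arithmetic correction.

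Sustained redox disruption can put out encoded sensors that ageing alone merely dims, although the evidence is sparse and the mechanism unproven. Run an age series from day five, with sensorless brains for background. Challenge each genotype and diet at each age, initially with 600 µM peroxide and then 10 mM pyruvate. Keep only ages where every group responds. Rank the diets at day twenty by lipid damage, dividing 4-hydroxynonenal staining by N-cadherin staining in a fixed region.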